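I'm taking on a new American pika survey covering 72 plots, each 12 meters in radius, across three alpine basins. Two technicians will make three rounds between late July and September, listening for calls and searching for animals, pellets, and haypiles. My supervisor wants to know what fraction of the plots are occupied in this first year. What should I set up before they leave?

A single "pika detected" box won't do. It would tie me to the pooled model, and I should expect a first-year estimate about a quarter lower once each sign has its own true and false detection rates. Nobody has established which is nearer the truth, so my supervisor needs to see both.

The form gets a yes or no for each sign on each plot visit, excluding old material. I'll take sightings, fresh mucus-bound pellets, and fresh pellets with a fresh haypile as unambiguous. Calls, fresh haypiles, and other fresh pellets go in the ambiguous columns.

I'll model each entry as a Bernoulli trial with probability z·p_s + (1−z)·f_s. Here z says whether the plot is occupied this year, p_s is the chance of recording sign s if it is, and f_s is the chance if it isn't. The unambiguous columns get f_s = 0, which lets me estimate the rest. A companion fit gets f_s = 0 everywhere.

After trying stricter grades and other priors, I'll put the two estimates side by side on the report's first page.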